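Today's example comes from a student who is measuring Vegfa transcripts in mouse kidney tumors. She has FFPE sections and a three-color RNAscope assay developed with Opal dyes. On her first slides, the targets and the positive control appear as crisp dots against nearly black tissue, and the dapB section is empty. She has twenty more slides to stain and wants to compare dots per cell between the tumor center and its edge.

Now, fixed kidney tumor may make you think of bleaching, because such tissue often fluoresces strongly enough to bury the dots. When that happens, we use alkaline peroxide and white light after AMP3 and before the first HRP reagent. The assembled amplification trees tolerate it reasonably well, whereas bleaching before hybridization impairs staining and bleaching after detection threatens the dyes.

But recall what she saw. Her dots were crisp and the tissue was nearly black. She has no troublesome background to remove, and since even a well-timed bleach might cost some signal, she should leave it out.

So she follows the ordinary protocol. She performs pretreatment, including the kit's peroxide block, which is there to quench endogenous peroxidase. She hybridizes, applies the three amplifiers, and develops each channel with HRP, Opal and blocker. After counterstaining and mounting, she images center and edge at the same settings and counts dots per cell. Her positive and negative controls travel with each batch, as they always would.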